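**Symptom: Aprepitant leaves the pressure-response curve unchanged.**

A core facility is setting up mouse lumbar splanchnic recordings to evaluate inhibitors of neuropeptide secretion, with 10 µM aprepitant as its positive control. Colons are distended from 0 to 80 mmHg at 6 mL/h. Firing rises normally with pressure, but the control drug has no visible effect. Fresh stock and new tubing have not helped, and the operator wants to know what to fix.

**Likely cause:** These roughly 100-second ramps probably release too little substance P for NK1 blockade or release inhibition to show.

**Remedy:** Reduce flow to 1 mL/h and record two reference ramps to 40 mmHg. Pretreat, then distend once to 120 mmHg over approximately 10 minutes with the drug present. Divide firing above rest by the second reference ramp's peak increase and multiply by 100. Expect aprepitant to remove about a third of the response relative to vehicle preparations. This remedy has had little validation, so confirm that reduction before screening anything.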